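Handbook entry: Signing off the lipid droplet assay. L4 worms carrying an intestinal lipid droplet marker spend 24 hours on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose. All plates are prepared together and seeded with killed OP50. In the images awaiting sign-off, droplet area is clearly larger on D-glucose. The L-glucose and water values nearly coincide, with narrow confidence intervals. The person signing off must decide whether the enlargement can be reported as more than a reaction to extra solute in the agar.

1. Look first at L-glucose against water. L-glucose is not metabolized, but it has the chemical reactivity of D-glucose and can reproduce some glucose responses. When both forms move a readout, you need equimolar sorbitol to tell a shared glucose effect from an osmotic one. Here L-glucose stays at baseline, so there is no shared response to explain.

2. Record the L-glucose minus water difference with its confidence interval. The narrow interval around zero shows that this solute load does little to droplet area.

3. Calculate D-glucose minus L-glucose as usual, with its confidence interval, using independent plate preparations as replicates. Because the control is inactive, the subtraction removes no appreciable part of the glucose response.

4. Sign off without adding plates. Report that osmolarity is unlikely to explain the enlargement, which probably requires metabolism or stereospecific recognition of D-glucose. These groups cannot distinguish between those two routes.

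5. Limit the statement to droplet area under these conditions, because L-glucose may be active in a different assay.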